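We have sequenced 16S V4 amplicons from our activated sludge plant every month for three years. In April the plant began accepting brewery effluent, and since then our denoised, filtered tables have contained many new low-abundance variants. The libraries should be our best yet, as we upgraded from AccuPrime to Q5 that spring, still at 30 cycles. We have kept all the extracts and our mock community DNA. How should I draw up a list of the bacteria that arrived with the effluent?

First find out whether the new enzyme made your newcomers. Q5 miscopies fewer bases, but it can produce several times more chimeras, which form when partial products prime on related templates. Denoising erases most of its accuracy advantage, while filters let many chimeras through. Evidence on specific enzymes is thin, so check yours.

Amplify the mock and sludge extracts from before and after April with both enzymes, at 30 and 25 cycles. Build all two-parent chimeras of the mock sequences. Count a mock read as chimeric if it lies at least three bases nearer to one than to any reference, then divide by total reads and multiply by 100. Score base errors on the rest, before and after denoising, and see what fraction of the chimeras your filter catches.

Pick the enzyme on chimeras, denoised errors and yield, with as few cycles as possible. Resequence both periods under those conditions as your new baseline. List only variants that still appear after April alone, and sequence the effluent itself before naming it as their source.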